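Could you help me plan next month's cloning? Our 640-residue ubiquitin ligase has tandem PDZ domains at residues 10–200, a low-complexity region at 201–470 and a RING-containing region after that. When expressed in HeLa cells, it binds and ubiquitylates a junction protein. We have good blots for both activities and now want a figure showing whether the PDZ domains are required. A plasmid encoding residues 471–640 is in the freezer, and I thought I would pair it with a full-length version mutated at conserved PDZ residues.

Make residues 201–640 your first construct. Both of your candidates could be inactive even if the PDZ domains are unnecessary. The freezer fragment also lacks 270 residues that may help engage the substrate, while the mutant carries altered domains that could interfere with an otherwise competent enzyme. Their agreement would look persuasive without settling anything.

1. Confirm on a structure prediction that the second PDZ fold ends near residue 200, and leave the low-complexity region whole.

2. Transfect this construct, wild type, a RING-dead version and empty vector, adjusting DNA until ligase levels match.

3. Assay association by co-precipitation. In parallel samples, capture tagged ubiquitin and probe for the junction protein.

4. Read preserved binding and modification as showing that the domains are dispensable in this overexpression assay. They could still matter at native levels. Treat a loss as unresolved until you have shifted the cut and examined folding or self-ubiquitylation.

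5. Then map binding with 471–640 and the isolated PDZ pair, remembering that a domain can bind alone without being required. Save substitutions for exposed ligand contacts.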